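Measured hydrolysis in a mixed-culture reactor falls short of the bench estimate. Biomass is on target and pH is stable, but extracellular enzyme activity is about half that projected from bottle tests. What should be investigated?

First investigate whether the reactor's feeding and retention regime explains the gap. Enzyme accumulates in a batch bottle, whereas a continuous reactor loses dissolved enzyme with the effluent, even when biomass is retained. Multiply effluent activity by flow to estimate enzyme output, and compare this per unit biomass with the production rate in the bottles. If they match, the projection needs correcting for washout, and longer hydraulic retention is the likely remedy. Assay whole liquor and supernatant from both systems under identical conditions as well, because enzyme bound to flocs or substrate is missed in supernatant.

If production really is lower, or the reactor runs as a batch, the next candidate is regulation. Readily available sugars or amino acids in the feed can repress hydrolases, while too little polymer may fail to induce them. Measure soluble products over a feeding cycle. Accumulation would favour slower or staged feeding. Check temperature, mixing and, if aerobic, dissolved oxygen at several positions.

If the projection scaled up activity per biomass from less dense bottles, it may be too high, because secreted activity can plateau with density. Check with bottles spanning the bench and reactor densities at fixed substrate and harvest time, and project from that curve if it flattens.

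The biomass may also contain fewer producers. Organisms that consume hydrolysis products without making enzyme can displace them while total biomass stays constant, and volatile solids can include undigested feed. A gradual decline since startup would support a community shift. Reseeding helps only temporarily unless conditions favour producers, for example through more polymeric feed or attached growth.

The quickest way to separate these is a crossed bottle test. Incubate washed reactor biomass and the original inoculum with both reactor feed and bench medium, in triplicate at equal biomass, and follow activity and hydrolysis for 24 to 48 hours. Low activity that follows the feed implicates its composition, while low activity that follows the biomass implicates the community. Recovery in every bottle points to reactor operation, or to density if the bottles are more dilute.

Alongside this, mix active bottle supernatant with reactor filtrate, using a buffer control. Immediate loss suggests inhibition, and progressive loss suggests proteolysis. If the shortfall cannot be corrected, base the loading on the measured reactor rate or consider a separate prehydrolysis stage.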